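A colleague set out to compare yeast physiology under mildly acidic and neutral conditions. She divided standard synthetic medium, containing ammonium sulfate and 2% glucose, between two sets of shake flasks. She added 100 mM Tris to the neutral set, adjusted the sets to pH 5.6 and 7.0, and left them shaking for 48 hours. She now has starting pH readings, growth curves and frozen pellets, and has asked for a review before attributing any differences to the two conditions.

The starting readings do not tell us what pH these cells experienced. Growth on ammonium releases enough acid to take ordinary medium to around pH 3.5. Even 100 mM Tris can let a neutral culture sink to about 4, and it also slows growth. Stronger citrate-phosphate would bring its own problem, since about 35 mM already causes a long lag at pH 7.

The most useful change is to the nitrogen supply. She should repeat the experiment in ammonium-free base with 2.5 g/L ammonium sulfate and 2.5 g/L urea. Their opposing effects remove much of the drift while preserving growth, whereas urea alone raises pH and can slow growth markedly.

Light buffering is then enough. She should use 11.6 mM Na₂HPO₄ with 4.2 mM citric acid for pH 5.6, and 16.5 mM with 1.8 mM for pH 7.0. Each complete medium should be adjusted and filtered, because heat decomposes urea.

A fall of up to half a unit remains likely. Few strains have been tested, so she should first compare growth with unbuffered medium and measure pH at the start, midway and at harvest.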